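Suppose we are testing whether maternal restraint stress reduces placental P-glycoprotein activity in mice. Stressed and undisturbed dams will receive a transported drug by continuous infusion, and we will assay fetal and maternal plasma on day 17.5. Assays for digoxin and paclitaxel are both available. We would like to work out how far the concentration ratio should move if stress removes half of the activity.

At steady state, fetal entry balances removal. Write the unbound fetal-to-maternal ratio as K = K₀/(1 + aE), where K₀ is the ratio without P-gp, E is the pump's normal effective strength, and a is the fraction of activity remaining.

Anatomy affects E. P-gp occupies a membrane between two syncytial layers, whose gap junctions offer a parallel path. In the model, this multiplies its effect by 1/(1 + 2Pgj/Pdiff), with Pgj the junctional permeability and Pdiff the passive membrane permeability. For narrow, poorly permeable digoxin, E collapses. For lipophilic paclitaxel, wider than the roughly 1.4 nm pore, E stays large.

Setting a to zero and one gives the knockout-to-wild-type ratio, R = 1 + E. Stress therefore multiplies K by R/[1 + a(R − 1)].

With a = 0.5, paclitaxel's R of roughly seven predicts a 75% rise. Digoxin's R, below 1.5, predicts under 20%.

So infuse paclitaxel to a verified plateau. Obtain each group's unbound fractions (fu) by equilibrium dialysis, and calculate K = total ratio × fetal fu/maternal fu. The junctional path is inferred, so check R in knockouts where possible.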